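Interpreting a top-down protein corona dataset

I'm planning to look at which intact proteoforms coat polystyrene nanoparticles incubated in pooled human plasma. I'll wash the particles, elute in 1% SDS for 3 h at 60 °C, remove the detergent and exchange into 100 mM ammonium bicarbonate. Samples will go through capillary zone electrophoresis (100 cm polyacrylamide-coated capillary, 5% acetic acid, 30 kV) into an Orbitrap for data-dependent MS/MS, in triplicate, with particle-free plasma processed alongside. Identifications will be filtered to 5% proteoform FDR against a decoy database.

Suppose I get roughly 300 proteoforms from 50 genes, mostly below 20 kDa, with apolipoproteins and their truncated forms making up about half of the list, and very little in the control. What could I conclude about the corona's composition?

The scarcity of identifications above 20 kDa is characteristic of top-down MS, which favours small proteins. Albumin, fibrinogen or complement C3 could be plentiful yet missed. Using electrophoresis alone narrows the view further, because it loads only nanolitres and comigrating species compete for fragmentation. Reversed-phase LC would probably give an overlapping but different list.

Given your clean control, you can conclude that apolipoproteins and their truncated forms were recovered from the corona, with roughly 15 of the 300 identifications expected to be false. However, half the list does not mean half the corona. For overall composition, add SDS-PAGE and quantitative bottom-up analysis, plus LC separation for wider proteoform coverage.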